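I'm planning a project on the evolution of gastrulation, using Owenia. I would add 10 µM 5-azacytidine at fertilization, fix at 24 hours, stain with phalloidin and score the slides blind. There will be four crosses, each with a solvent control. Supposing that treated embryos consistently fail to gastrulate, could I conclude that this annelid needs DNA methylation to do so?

Your inference uses the drug's label as evidence of what happened inside the animal. That label was earned in other cells. In a different organism, a compound may do plenty of damage while barely touching the process it is sold to inhibit, and replication will simply reproduce the damage.

You would be treating failed gastrulation as a sign of lost methylation. But at that dose, 5-azacytidine kills Owenia embryos or prevents gastrulation without detectably lowering methylation. You could conclude that the drug disrupts development, and no more.

Cytidine analogs don't behave consistently across invertebrate embryos, and nobody knows why. Decitabine stops your species at first cleavage. Zebularine at 50 µM gives roughly a 4% loss and mostly undersized larvae that still have a gut. In Nematostella all three are toxic, whereas the non-nucleoside GSK-3484862 gives a sixfold reduction in normal-looking embryos.

I would try 5 µM GSK-3484862, bearing in mind that it's untested in annelids, next to zebularine at 10, 25, 50 and 100 µM. Get shallow enzymatic methyl sequencing from at least three crosses and their controls, and tally arrested embryos apart from patterned but immature ones. Build the project around the loss you actually find, and seek independent evidence, such as genetic disruption, before blaming any defect on it.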